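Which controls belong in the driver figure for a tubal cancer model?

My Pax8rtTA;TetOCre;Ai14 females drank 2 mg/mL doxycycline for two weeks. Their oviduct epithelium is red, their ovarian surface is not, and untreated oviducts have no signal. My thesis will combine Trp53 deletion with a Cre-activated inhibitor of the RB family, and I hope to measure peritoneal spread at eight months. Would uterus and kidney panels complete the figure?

The panel you most need is thymus from a female that never drank doxycycline. In this line, thymic epithelium undergoes recombination even when the uninduced oviduct is spotless. Once the RB family is blocked, the resulting overgrowth can fatally impair breathing in around two months. You might see early tubal lesions but lose the mice before widespread metastasis.

Uterus and kidney are worthwhile extras, but promoter expression alone misses organs that your mutation endangers. Prioritize oviduct, ovary and thymus in roughly six age-matched females per condition. Section each thymus, stain for keratin or EpCAM, and count what share of the epithelium is red. The finding has not been widely replicated, which makes your count valuable.

Should it be positive, run a few cancer-genotype mice with and without induction toward eight months. Track respiration, and use Cre-negative littermates as the reference for thymic mass and histology. If overgrowth appears, validate an Ovgp1-based Cre, or recombine oviduct organoids in culture and graft them into the ovarian fat pad. Weaker doxycycline water cannot prevent something that happens without it.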